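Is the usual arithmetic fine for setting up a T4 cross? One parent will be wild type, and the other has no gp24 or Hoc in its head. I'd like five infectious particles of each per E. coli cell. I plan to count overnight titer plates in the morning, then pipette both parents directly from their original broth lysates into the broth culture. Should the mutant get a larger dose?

Adding extra mutant would skew a cross that your titers already balance. T4 lacking gp24 and Hoc does lose more infectivity than other tested variants during hollow-fiber concentration into phosphate-buffered saline, and yields from that procedure need measuring strain by strain.

Your parents go straight from broth to broth, with no processing between counting and infection, so that loss has no opportunity to occur. For each parent, multiply the cell number by five and divide by its titer in plaque-forming units per mL. Add that many milliliters and carry on with the cross.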